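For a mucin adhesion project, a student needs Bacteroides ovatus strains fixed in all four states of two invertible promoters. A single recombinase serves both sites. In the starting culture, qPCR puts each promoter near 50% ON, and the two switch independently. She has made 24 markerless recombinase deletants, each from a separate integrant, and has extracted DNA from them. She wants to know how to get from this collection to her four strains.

**1. What would a hasty plan get wrong?**

It would assume that her deletants must all match, and spend weeks restoring the recombinase on a replicating plasmid and then curing it. That detour is useful when skewed orientations make a wanted combination rare, or when all the clones inherit one integrant's state. Her promoters are each half ON and her deletants arose separately, so each combination should make up about a quarter.

**2. Are 24 clones enough?**

They very probably are. A 95% chance of finding one specified combination requires n = ln(0.05)/ln(1 − 0.25), which rounds up to 11. With 24 clones, the chance of missing any of the four is at most 4 × 0.75^24, or about 0.4%.

**3. What should she do now?**

She should run orientation PCR on the DNA she has, then restreak and keep several isolates of each type. Before measuring adhesion, she should confirm the deletion, check that orientations survive passage, sequence the switches, and measure both transcripts in every combination.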